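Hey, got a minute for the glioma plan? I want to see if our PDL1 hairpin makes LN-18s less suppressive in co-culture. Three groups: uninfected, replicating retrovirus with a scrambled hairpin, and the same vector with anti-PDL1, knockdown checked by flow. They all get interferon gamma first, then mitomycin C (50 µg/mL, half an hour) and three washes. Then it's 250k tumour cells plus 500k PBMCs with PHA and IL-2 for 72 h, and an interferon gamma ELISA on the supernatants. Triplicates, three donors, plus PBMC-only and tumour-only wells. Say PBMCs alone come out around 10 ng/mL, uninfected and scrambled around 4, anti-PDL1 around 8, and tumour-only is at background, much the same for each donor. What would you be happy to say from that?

The comparison that carries this is scrambled against anti-PDL1, since those cells share the vector, the mitomycin and the handling. Scrambled matching uninfected says that infection itself isn't noticeably changing suppression. Tumour-only wells at background say you're measuring interferon gamma made by the PBMCs, with no meaningful carryover from the pretreatment.

I did wonder about that priming, because interferon gamma also induces things like IDO and MHC. But all three groups get it, so it can't by itself open a gap between the two hairpins. PHA-stimulated PBMCs would also expose the tumour cells to plenty of interferon gamma anyway, so priming just gives a head start to the state you want to study.

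As for size, the tumour cells take you from 10 to 4 ng/mL, a 60% drop, and knockdown recovers 4 of those 6 ng/mL. The remainder could be residual PDL1 or other suppressive pathways. Average the triplicates and show the results paired by donor, since your biological n is three.

With the knockdown confirmed by flow, I'd be happy to say that your PDL1 hairpin makes interferon-primed LN-18s less suppressive in this co-culture. It roughly doubles PBMC interferon gamma output relative to scrambled and reverses about two thirds of the suppression, consistently across three donors.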